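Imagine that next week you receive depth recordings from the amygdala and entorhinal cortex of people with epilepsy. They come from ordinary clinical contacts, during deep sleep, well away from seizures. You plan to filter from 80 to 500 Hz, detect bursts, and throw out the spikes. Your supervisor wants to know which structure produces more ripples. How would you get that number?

About one in five events pooled from recordings like these has its spectral peak below 80 Hz. That is with a steep filter, and with the spikes already gone. They may be gamma bursts broad enough to reach the passband, or ripples sitting on something slower and stronger. The explanation is unsettled, but either way, your detector hasn't told you where they peak.

So go back to the unfiltered trace. Cut out a second around each burst, compute a Stockwell transform, and take the spectrum at the moment the filtered signal's Hilbert envelope is highest. Now search from 60 to 500 Hz, dealing with hum first if your mains runs at 60. Remember that lower limit, because you cannot find a 70 Hz peak by starting at 80.

Do this for about fifty accepted events per patient. If hardly any peak low, keep your labels. Otherwise, go through the events looking for several regular raw cycles longer than 12.5 milliseconds, a low peak that withstands baseline correction, and no distinct peak above 80. Your first move is to count those as gamma, and then compare the structures.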